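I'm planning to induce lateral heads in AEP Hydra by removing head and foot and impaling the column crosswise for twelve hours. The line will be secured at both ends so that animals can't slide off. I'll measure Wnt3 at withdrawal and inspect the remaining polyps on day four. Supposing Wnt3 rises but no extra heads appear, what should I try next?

The usual suspect would be a line slipping out early, but yours is secured. Look instead at the assumption that reaching one stage guarantees the next. Anything that stops in between still scores positive. In MYC-driven mouse prostate tumours, glands lose their muscle coat before invading, so that loss overcounts invasive cancer.

Similarly, Wnt3 shows only a wound response. Read as "nearly a head", it could keep you adjusting technique for months. AEP raises Wnt genes without forming ectopic heads in this assay, while Basel and 105 do both.

Change strain next. Run Basel beside AEP with your present procedure, include impaled intact animals as negatives, and count ectopic tentacles at four days. If only Basel responds, continue with it. If you later thread lengthwise for aboral heads, remove the oral half after the twelve hours, or expect few or none, probably because the regenerating oral end suppresses them.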